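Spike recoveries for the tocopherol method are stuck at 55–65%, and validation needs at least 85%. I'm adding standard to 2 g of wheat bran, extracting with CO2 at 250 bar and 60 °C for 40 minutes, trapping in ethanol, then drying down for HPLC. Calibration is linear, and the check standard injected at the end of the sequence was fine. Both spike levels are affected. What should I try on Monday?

On Monday, split the method into stages to find the loss. My first suspect is oxidation during drying down, followed by poor trapping, then incomplete extraction. Your check standard clears the HPLC but bypasses all three.

In duplicate, spike ethanol and simply dry it down, spike clean sand and run the whole method, and run spiked and unspiked bran. Also spike a finished bran extract just before injection to check for matrix effects.

If the ethanol spike is low, add about 0.05% BHT to the trap, use amber glass, and evaporate under nitrogen below 40 °C, stopping short of dryness. With reversed phase HPLC and enough sensitivity, just make the trap up to volume and inject.

If the loss first appears with sand, suspect aerosol escape or deposits in the outlet. Chill the trap, immerse the outlet deeper, reduce the flow and rinse the line into the sample. A second trap will reveal breakthrough.

If only bran is low, try 350 bar at 50 °C with a 10 minute static hold and 60 minutes of flow, adding 5% ethanol if needed. Bran contains plenty of native tocopherol, so make the spike at least comparable to keep the subtraction reliable. Should recovery still fall short, extract the spent bran with solvent to measure what remains.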